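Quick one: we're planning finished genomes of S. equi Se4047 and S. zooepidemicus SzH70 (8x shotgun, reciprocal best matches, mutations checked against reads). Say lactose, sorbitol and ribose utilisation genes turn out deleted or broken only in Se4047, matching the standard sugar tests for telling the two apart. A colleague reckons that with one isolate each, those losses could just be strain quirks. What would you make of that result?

Let's put the two readouts side by side. The genomes tell us whether particular genes are intact in two isolates. The sugar tests respond to acid made when a bacterium imports and ferments a sugar, and they are diagnostic because S. equi isolates generally fail on lactose, sorbitol and ribose, whereas S. zooepidemicus isolates generally ferment them.

First we ask whether we could see gene loss where there is none. An assembly gap could mimic a deletion, a base-calling error could mimic a frameshift, and reciprocal best matching could miss an orthologue. But we have finished genomes and mutations checked against reads, and we can see a deletion directly in the continuous sequence joining its flanks. Errors would also have to strike all three expected pathways in the same genome, which is very unlikely.

Now we take your colleague's point. One genome per organism cannot, by itself, separate population differences from strain quirks, and for an arbitrary gene that would be a fair objection. So what would we see if these losses were just quirks? Other S. equi isolates would have working pathways and ferment the sugars, and the standard tests would fail to separate the two. We already know that they do separate them. To rescue the objection, we would need the population to fail for other reasons while Se4047 happened to break the matching genes as well. Secondary decay of an already dead pathway could explain an individual mutation, but that would still reflect a shared loss of function. S. equi is also highly clonal, which makes one isolate more representative than usual.

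We should read the result as the likely genetic explanation for an established difference between the two organisms, consistent with gene loss in the S. equi lineage. We would need an isolate panel to claim that every strain carries identical lesions, or complementation to prove each one causal, but the interpretation stands without them.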